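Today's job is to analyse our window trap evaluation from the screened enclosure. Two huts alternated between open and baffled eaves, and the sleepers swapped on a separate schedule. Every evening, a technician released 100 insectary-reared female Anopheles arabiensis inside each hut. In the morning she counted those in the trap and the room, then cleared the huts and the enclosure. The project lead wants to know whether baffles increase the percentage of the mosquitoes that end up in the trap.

Is there any reason to distrust a percentage here? There would be if the mosquitoes had to find their own way indoors. Baffles might then keep some out, and the trap's share of the morning collection could climb by around 20 points with no increase in its catch. I would have to let the separate trap and room counts settle the interpretation before suggesting a mechanism.

Our mosquitoes, though, started inside, 100 per hut under either configuration. The baffles had no influence on how many got in. A higher percentage of those released is a higher number trapped, so the ordinary comparison is right.

First, I will check the log for the number released on each hut-night and confirm that recoveries never exceed it.

Second, I will calculate trap efficiency as the number trapped divided by the number released. I will list room recoveries and unrecovered mosquitoes alongside it, as I normally do.

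Third, I will fit a binomial model of trapped versus not trapped, with eave configuration as the predictor, allowing for hut, sleeper and night. Mosquitoes released together may behave alike, so I will check for overdispersion and add a release-level random effect if needed.

Fourth, I will report the percentage trapped under each configuration and the difference between them, with 95% confidence intervals.

If the baffled percentage is clearly higher, I will say that baffles increased capture, and redirection of mosquitoes that would have left by the eaves is a reasonable reading. If the interval for the difference spans zero, I will say that no difference was demonstrated and state how large a gain remains possible.

The conclusion will apply to mosquitoes already indoors. Findings on baffles vary among labs, so anyone applying it to wild populations should check their own nightly catches. For this dataset, I can go straight to fitting the model.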